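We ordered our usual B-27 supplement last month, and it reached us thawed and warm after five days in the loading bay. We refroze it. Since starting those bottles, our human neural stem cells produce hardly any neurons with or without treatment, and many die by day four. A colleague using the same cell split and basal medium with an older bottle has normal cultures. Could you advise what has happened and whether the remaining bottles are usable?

The B-27 almost certainly deteriorated in the loading bay, and I wouldn't use any bottles from that shipment. Five warm days can degrade its antioxidants, vitamin A and insulin, and refreezing won't restore them. Differentiating cells depend heavily on these once growth factors are withdrawn, which explains both the deaths and the missing neurons. Your colleague's healthy cultures largely clear the cells and basal medium.

Here is what I would do:

1. Set the bottles aside and request replacements, giving the supplier the lot number and delivery history. Check that the label matches your usual formulation, since the version without vitamin A can give fewer neurons.

2. Borrow some of your colleague's B-27 and make fresh medium at your usual concentration, normally 2%. Discard all medium made with the damaged bottles. Adding extra won't reliably compensate, because the components degrade unevenly.

3. Restart with your colleague's cells or a vial frozen before the change, as the survivors may no longer behave normally.

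4. Confirm the cause by plating one cell suspension into about three wells each with the older and suspect supplements, adding the replacement when it arrives. Keep the coating and handling identical. Compare survival at day four, then stain for DCX or beta III tubulin at your usual endpoint.

5. If only the suspect wells fail, you have your answer. If the older bottle also fails in your hands, try your colleague's coated plates and other additives, since poor laminin coating can also kill differentiating cultures. If the older bottle works but a properly delivered replacement fails, request a different lot.

Treat the experiments run with these bottles as uninterpretable and repeat them, because the untreated controls failed too. When the replacement comes, check that it is frozen, thaw it overnight at 4°C, and store single-use aliquots at −20°C away from light. Ask the loading bay to phone a named person for future frozen deliveries.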